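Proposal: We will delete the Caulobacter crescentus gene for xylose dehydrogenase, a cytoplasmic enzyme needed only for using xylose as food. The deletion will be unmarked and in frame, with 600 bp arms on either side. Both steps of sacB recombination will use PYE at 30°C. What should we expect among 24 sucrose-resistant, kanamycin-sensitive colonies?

Review: Polarity on downstream genes is the usual objection, but the unmarked, in-frame design addresses it.

I also considered whether the medium could eliminate the mutant as it forms. This can happen when a weakened defence is adequate for ordinary growth but inadequate during transformation and selection. Depletion strains for the glucan synthase OpgH should be built in M2G with inducer, for instance, because construction can fail in PYE, where the finished, induced strain grows well. The low osmolarity of PYE probably strains their envelopes.

That explanation requires a target that helps the cell withstand its medium. Your enzyme has no role in the envelope or osmotic balance, and growth on PYE does not depend on xylose. Such unrelated deletions are routinely made there.

With equal arms, expect roughly half of the colonies to carry the deletion, allowing for chance and some crossover bias. Proceed in PYE as written, and identify them with primers outside the arms.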